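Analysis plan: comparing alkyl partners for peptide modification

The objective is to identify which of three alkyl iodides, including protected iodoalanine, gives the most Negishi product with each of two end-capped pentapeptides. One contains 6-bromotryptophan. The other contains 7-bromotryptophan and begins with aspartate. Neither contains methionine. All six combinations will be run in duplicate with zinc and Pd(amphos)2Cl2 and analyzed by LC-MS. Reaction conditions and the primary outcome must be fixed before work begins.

Solvent. Neat DMF, the customary choice, will not be used. The 7-bromo pentapeptides dissolve poorly in it and often give little product, which could make every iodide look unsuitable. DMSO dissolves them and improves coupling, probably through that better dissolution. DMF-rich mixtures with DMSO give high product levels and little debromination on a 6-bromo pentapeptide. We will therefore use neat anhydrous DMSO for the 7-bromo substrate and anhydrous 3:2 DMF/DMSO for the 6-bromo substrate.

Procedure.

1. Zinc (16 g) will be stirred in 2% HCl (100 mL) for about 4 minutes and washed quickly with water, ethanol, acetone and dry ether. It will be vacuum-dried at 100 °C for 1 hour, stored under inert gas and redried for 30 minutes before use.
2. Each peptide (1.0 equivalent) will be degassed in its solvent with argon for 30 minutes.
3. Zinc (4.4 equivalents), catalyst (10 mol%) and any solid iodide will be held under argon for 10 minutes. Solvent, any liquid iodide and peptide will follow in that order. Every iodide will be used at 4.0 equivalents.
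4. Vessels will be purged for 5 minutes, sealed and stirred vigorously at 40 °C for 48 hours.
5. Mixtures will be cooled, centrifuged and sampled. Products will be purified by reversed-phase HPLC and checked by NMR, because protected iodoalanine can leave contamination that LC-MS misses.

Outcome. Product, starting bromide and debrominated peptide will be quantified separately. The primary outcome is product divided by their sum. Conversion is unsuitable because it includes debromination, which persists in fully dissolved peptides. For the 7-bromo substrate with iodoalanine, we expect nearly half product and about a quarter debrominated.

Decision. Iodides will be ranked within each peptide by mean product fraction. The leading partner will be scaled up in neat anhydrous DMSO for the 7-bromo peptide and in 3:2 DMF/DMSO for the 6-bromo peptide.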